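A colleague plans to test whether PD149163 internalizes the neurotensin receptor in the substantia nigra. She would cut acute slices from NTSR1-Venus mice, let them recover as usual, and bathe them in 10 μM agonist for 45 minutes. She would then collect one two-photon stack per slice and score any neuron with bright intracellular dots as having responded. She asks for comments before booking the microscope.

The dots in that final stack will have two sources: those the drug produced and those already there. Acute midbrain slices from these mice contain internal receptor puncta before any agonist arrives, so her scoring would credit the drug with both. The essential revision is to image every slice first and report its change from that count.

I would also try holding the recovering slices in 1 μM SR48692, an antagonist, until imaging. Starting puncta will remain, but 10 μM PD149163 still produces clear internalization despite any carryover. She should take the baseline in drug-free solution, add agonist, and repeat the stack every 15 minutes for an hour, alongside untreated and antagonist-only slices. Counts should exceed those controls within about half an hour.

Whether this improves on ordinary recovery is unsettled, so she should pilot both on slices from the same mice, counting blind before and after agonist. If pretreatment consistently enlarges the response, or lowers the baseline without slowing or shrinking the response, she should keep it. Otherwise, she should recover slices as usual.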